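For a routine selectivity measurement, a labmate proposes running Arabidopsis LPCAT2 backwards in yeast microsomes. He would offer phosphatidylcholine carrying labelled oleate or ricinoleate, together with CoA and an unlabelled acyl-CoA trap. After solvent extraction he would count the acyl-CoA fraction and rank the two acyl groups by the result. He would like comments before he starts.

The incubation is fine, but the readout would reverse the ranking. Oleate released in this system is mainly recovered as acyl-CoA. Almost all the released ricinoleate is recovered as free acid, trap or no trap, and goes into the chloroform that he does not plan to count. The group that leaves phosphatidylcholine several times faster would seem nearly inert. Yeast thioesterases cleaving newly made ricinoleoyl-CoA are the likely cause, though the correction works whichever route produces the acid.

He should extract with acetic acid and chloroform/methanol and process both phases. The chloroform goes onto a thin-layer plate, from which each free acid is counted. The aqueous phase and protein are washed with chloroform, saponified, acidified and extracted, and their fatty acids are separated and counted as the acyl-CoA share. Empty-vector microsomes go through the same procedure.

For each acyl group, he then adds the two shares and subtracts the empty-vector total. I recommend going ahead with that change and ranking the substrates on net combined release.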